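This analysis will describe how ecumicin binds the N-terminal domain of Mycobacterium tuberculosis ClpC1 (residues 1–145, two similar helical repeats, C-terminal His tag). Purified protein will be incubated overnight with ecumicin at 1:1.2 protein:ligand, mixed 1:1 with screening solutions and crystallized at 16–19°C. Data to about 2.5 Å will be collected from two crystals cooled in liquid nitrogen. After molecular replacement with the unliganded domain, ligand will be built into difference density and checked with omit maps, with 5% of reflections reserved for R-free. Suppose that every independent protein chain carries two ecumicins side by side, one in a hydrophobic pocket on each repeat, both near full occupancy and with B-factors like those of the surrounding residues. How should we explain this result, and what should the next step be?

My first thought is to follow the ecumicin. Only 1.2 molecules go in per protein, and some of this hydrophobic peptide may precipitate or stick to plastic. Mixing with screening solution halves both concentrations without changing their ratio. At most 60% of the protein could therefore carry two ligands, but that is no contradiction, because crystals can select one species and leave the rest in the drop. Cooling and refinement then report only on that selected fraction.

Could crystallization have created the second site? I would suspect that if one ligand were weakly occupied, present on only some chains, or held mainly by a neighbouring protein. Here both occupy pockets on related repeats in every chain, despite limiting ligand. Occupancy and B-factors trade off at 2.5 Å, but hardly enough to invent a whole cyclic tridecapeptide that survives an omit map. A lattice artefact seems unlikely, though I would inspect the symmetry contacts.

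I would explain this as a real complex of two ecumicins per domain, with the internal repeat providing two similar pockets. Their side-by-side arrangement suggests that they may stabilise each other, but selective crystallization means I cannot infer cooperativity from occupancy. Next I would measure stoichiometry and cooperativity in solution, by calorimetry with matched DMSO or by native mass spectrometry, titrating beyond two equivalents as solubility allows. I would then mutate each pocket separately and test binding and the ecumicin ATPase response in full-length ClpC1.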